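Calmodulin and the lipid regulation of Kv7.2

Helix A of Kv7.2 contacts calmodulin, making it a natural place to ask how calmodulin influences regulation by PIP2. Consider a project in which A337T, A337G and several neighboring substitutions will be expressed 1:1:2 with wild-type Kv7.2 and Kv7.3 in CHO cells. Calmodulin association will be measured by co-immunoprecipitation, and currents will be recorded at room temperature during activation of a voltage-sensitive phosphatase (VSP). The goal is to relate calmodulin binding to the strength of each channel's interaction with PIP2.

This project requires separate measurements of PIP2 requirement and response speed. Channels containing A337T or A337G lose current about three to five times more slowly than wild type under VSP, and take roughly twice as long to recover. Their basal current, however, is only about 40% of normal, with no shortage of total or surface Kv7.2. The PIP2-synthesizing enzyme PIP5K raises it about fourfold, against about 1.5-fold for wild type, erasing the difference. Treating decay time as binding strength would conceal this increased need for lipid.

One unproven explanation is that the sites needed for opening hold less PIP2, while lipid movement or the associated conformational change is slowed. Neighboring substitutions must each be tested, since they may not share the behavior.

Begin with requirement, on which the interpretation chiefly depends. Determine current density at +40 mV for every construct, including wild type, in the presence and absence of PIP5K. Retain the absolute values, and verify enzyme activity by the increase in wild-type current.

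Then measure kinetics. Apply +100 mV for 10 seconds to activate VSP, followed by −20 mV for 30 seconds. Expect wild-type current to decline within seconds and recover with an S-shaped time course. Tabulate decay and recovery individually.

Finally, read the two experiments together. Resistance to depletion remains consistent with tighter binding when basal current is normal and changes little with PIP5K. Low current with weak rescue warrants tests of trafficking and conduction, as partial rescue can occur even in mixtures of wild type with a pore mutant. Rescue does not order affinities. That question should be tested with PIP2 analogues on excised patches, which also avoid possible changes in channel number during sustained PIP5K expression.

Compare calmodulin association with requirement and with kinetics in separate plots. Classify each slowly decaying mutant whose low current catches up as requiring more PIP2 and responding more slowly, and assign it no affinity rank.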